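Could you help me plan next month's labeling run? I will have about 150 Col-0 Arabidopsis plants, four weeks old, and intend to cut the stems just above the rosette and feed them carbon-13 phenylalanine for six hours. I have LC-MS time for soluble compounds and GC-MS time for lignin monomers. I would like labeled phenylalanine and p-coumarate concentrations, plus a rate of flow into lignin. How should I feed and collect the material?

Build the run around harvesting the bottom 2 cm by itself. Six hours at 0.3 mM leaves that piece roughly twenty to thirty times richer in free labeled phenylalanine and p-coumarate than the stem above. A whole-stem extract would dilute your best material and average over very different labeling states.

Stand the stems in 1.5 mL tubes holding 0.5 mL of medium, and refill as they drink. Use 0.3 mM for your two soluble pools. At harvest, rinse the basal pieces three times and combine ten per replicate.

For the rate, a workable option is a separate 1 mM feed with basal harvests at several times through the six hours. Multiply the labeled fraction of released monomers by total lignin, and follow that amount over time. At this dose, most labeled pools keep climbing and the new lignin has a different composition. Feeding probably accelerates lignification too.

It remains unsettled whether the base takes its label from the xylem or directly from the solution. Either way, report your rate as flux in a fed cut end.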